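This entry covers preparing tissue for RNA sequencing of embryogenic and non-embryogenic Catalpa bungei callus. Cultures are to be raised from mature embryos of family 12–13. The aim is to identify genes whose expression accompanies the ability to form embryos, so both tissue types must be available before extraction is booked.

1. Induce on MS with 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA), which gives green callus on just over half the explants. Standard 2,4-D with little cytokinin would leave only brown, dying tissue to sequence.
2. Prefer lit shelves, since light probably helps greening.
3. Transfer green callus to DKW (2.0 mg/L BA, 1.0 zeatin, 0.1 NAA) to obtain compact, yellow-green tissue.
4. Return this to MS (1.5 mg/L BA, 0.2 zeatin, 0.1 NAA), because DKW with these hormones yields nothing embryogenic. Book extraction once embryogenic callus appears.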